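An ampicillin resistance gene from an old cloning vector sits in the chromosome of Bacillus subtilis WB800, though you won't find it in the usual genotype. Screen for your plasmid by amplifying that gene, and even cells that took up nothing can pass. A stock carries the consequences of how it was made, whether or not anyone lists them. Now try a fly problem.

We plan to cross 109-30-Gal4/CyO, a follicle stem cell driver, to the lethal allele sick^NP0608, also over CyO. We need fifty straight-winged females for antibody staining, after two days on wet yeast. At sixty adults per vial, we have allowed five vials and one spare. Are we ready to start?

The arithmetic takes an engineered stock to be normal in everything its name leaves out. When an unlisted change bears on the outcome, the forecast goes wrong. Our driver is the counterpart of WB800, and its insertion site is the unlisted change. Again we would overestimate success, though this time through a lost function, so better screening won't rescue us.

You couldn't guess it from the name, but 109-30-Gal4 is inserted in *sickie*, or *sick*, and fails to complement sick^NP0608. The straight-winged third that we budgeted for will be about zero, in six vials or sixty. So write the driver down as a *sick* mutant chromosome and redesign. Use it to drive *sick* RNAi, confine knockdown to adults with temperature-sensitive Gal80, and stain controls that carry the same driver.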